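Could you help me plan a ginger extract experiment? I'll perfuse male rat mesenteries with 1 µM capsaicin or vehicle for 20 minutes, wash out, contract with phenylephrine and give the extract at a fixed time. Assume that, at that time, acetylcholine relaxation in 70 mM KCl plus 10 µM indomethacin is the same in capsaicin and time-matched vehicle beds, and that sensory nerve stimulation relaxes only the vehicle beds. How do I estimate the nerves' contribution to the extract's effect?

Compare the extract's relaxation in capsaicin and vehicle beds at your fixed time, and read a reduction as evidence of sensory nerve involvement.

That reading runs into trouble when capsaicin also suppresses endothelial nitric oxide (NO). In perfused rat mesentery, calcitonin gene-related peptide released by the treatment can nearly abolish acetylcholine-evoked NO within an hour, while a prostanoid keeps total relaxation looking normal. A dilator that needs NO could then pass for a neural one.

Your acetylcholine response, however, is measured with prostanoids and hyperpolarization removed, so it reflects the NO component. It matches vehicle at the time you will give the extract, which makes this confound unlikely. The lost response to nerve stimulation also shows that desensitization works. You can run the experiment as designed.

1. Assign beds randomly to capsaicin or vehicle, with one bed per rat, and keep flow and temperature the same in both groups.
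2. Treat for 20 minutes and wash out for your chosen interval.
3. Contract with phenylephrine to a stable plateau, aiming for a similar pressure rise in every bed.
4. Give the extract at the scheduled time, using the same concentrations and exposure periods in both groups.
5. Calculate percentage relaxation as 100 × (plateau pressure − pressure during extract) / (plateau pressure − baseline pressure).
6. At each concentration, subtract mean relaxation after capsaicin from mean relaxation after vehicle. Give the difference with a confidence interval, counting each rat as one replicate.

In your report, describe the treatment and its timing, and include the acetylcholine and nerve stimulation responses that you already have. If the extract relaxes capsaicin beds less, conclude that sensory nerves contribute, and use the difference as your estimate of that contribution.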